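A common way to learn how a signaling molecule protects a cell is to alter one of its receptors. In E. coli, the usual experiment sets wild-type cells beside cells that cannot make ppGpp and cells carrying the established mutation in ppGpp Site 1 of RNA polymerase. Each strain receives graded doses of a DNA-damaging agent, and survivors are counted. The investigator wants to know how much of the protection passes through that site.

The comparison answers this question only if the mutant has stopped binding ppGpp. The established allele, β′ R362A R417A K615A with ωΔ2–5, was designed from low-resolution structures. It mainly removes phosphate contacts and leaves most of the guanine pocket intact, and its mild sensitivity can make a dominant route look minor. Residual binding is a plausible but unproven explanation.

Build β′ K615A I619A D622A Q623A instead, keeping ω intact. This removes guanine packing and recognition along with one backbone contact.

Before interpreting survival, titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is the complex concentration. Expect a wild-type Kd of roughly 17 µM and mutant binding too weak to fit. Affinities are approximate because complexes can precipitate above 12.5 µM.

Then repeat the dose series. With ultraviolet light, the pocket mutant should approach ppGpp-null sensitivity. Because this polymerase also pauses less on its own, confirm that the mutation adds no sensitivity to a ppGpp-null strain.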